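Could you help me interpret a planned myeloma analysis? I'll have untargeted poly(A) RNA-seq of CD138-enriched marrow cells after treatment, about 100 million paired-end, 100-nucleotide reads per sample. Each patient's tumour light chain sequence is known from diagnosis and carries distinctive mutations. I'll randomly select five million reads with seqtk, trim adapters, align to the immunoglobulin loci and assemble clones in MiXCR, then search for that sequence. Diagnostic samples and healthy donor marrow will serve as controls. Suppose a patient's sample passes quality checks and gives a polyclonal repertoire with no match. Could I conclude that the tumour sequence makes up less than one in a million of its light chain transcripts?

Subsampling works well for recovering a myeloma sequence at diagnosis because one clone supplies most of the light chain RNA. Coverage is then so deep that discarding 95% of reads should neither truncate the assembly nor appreciably shift its share. Your post-treatment sample lacks that dominance, so what matters is how many reads could identify a rare clone.

As a rough estimate, if light chains supply 20–40% of your five million reads, you have one to two million. Many cover only constant or shared variable sequence. If roughly 10–25% span the identifying junction, you have 100,000–500,000 informative reads. A clone at one in a million would contribute just 0.1–0.5 reads, and you would miss it about 60–90% of the time. Distinctive mutations elsewhere help, but 95% detection requires about three million independent informative reads, even if a single read counts as a hit. Assembly filters can demand more, and neither control tests this limit.

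The other constraint is input. PCR duplicates add no evidence, and treated marrow may yield few plasma cells. If you captured only 100,000, a one-in-a-million clone with ordinary expression would probably never enter the tube.

So no, you could only report that the sequence was not detected, with an upper bound of roughly one in 30,000–170,000 at best. Calculate yours as three divided by the number of independent informative fragments. Search all 100 million reads directly for the known sequence, which may approach your target. To claim one in a million, use targeted sequencing with molecular barcodes, millions of input cells and a dilution series demonstrating that sensitivity.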